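When you test the barrier of live enteroids with Lucifer yellow, a bright lumen does not by itself mean leakage. Differentiated, basal-out human jejunal enteroids in suspension accumulate the dye in their lumens at 37°C, hold it after washing, and lose it sharply when EDTA opens their junctions. Scoring bright lumens as leaky would therefore count intact enteroids as damaged. The evidence is narrow, and results differ between labs, so check this in your own cultures.

Calcium-dependent junctions hold the dye in, but how it enters isn't established. One possible explanation is that the apical efflux pump BCRP moves it into the lumen. It could instead enter through junctions that open briefly during handling. Measuring retention after washing works either way.

For basal-out cultures, proceed as follows.

1. Confirm polarity by actin or ZO-1 staining of a fixed sample. Set aside small, round, thin-walled, stem-like enteroids, which reportedly lack a proper barrier.
2. Load the dye. A workable condition is 100 µM Lucifer yellow in DMEM F12 for 30 minutes at 37°C, with gentle shaking.
3. Wash three times in dye-free, calcium-containing medium. Dye left in the bath could keep entering and hide a leak.
4. Note what fraction of lumens are bright. Follow those at 37°C, measuring luminal intensity against local background. Imaging at 30, 60 and 90 minutes after dye addition works.
5. Treat a parallel loaded sample with 2 mM EDTA for 30 minutes, and compare it with the untreated one.

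Lumens that stay bright untreated and dim with EDTA have a working barrier. If they fade without EDTA, suspect leakage or bleaching. The result covers only the bright enteroids, because a dark one either never loaded or lost its dye during washing. If many are dark, keep a separate sample in dye and image it before and after EDTA.

Apical-out enteroids do not accumulate the dye. They exclude it for at least 90 minutes and admit it after EDTA, so keep them in dye and score exclusion.

Accumulation isn't established across donors, in other gut segments or in Matrigel-embedded cultures, so these need the same check. Retention detects gross disruption, but don't count on it to reveal mild damage.

Let the EDTA comparison decide your readout. If your enteroids load and hold dye until EDTA is added, measure retention after washing. If they stay dark in dye and fill only after EDTA, score exclusion.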